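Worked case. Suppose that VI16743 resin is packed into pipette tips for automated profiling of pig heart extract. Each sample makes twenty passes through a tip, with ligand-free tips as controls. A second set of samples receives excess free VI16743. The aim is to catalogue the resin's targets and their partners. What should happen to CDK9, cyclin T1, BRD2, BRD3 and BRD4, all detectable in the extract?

The design uses the bait as its own competitor. This releases everything that depends on the bait, whether attached directly or through another protein. The two classes therefore look alike, and an analyst who separates them by known interactions tends to assign unexpected targets to expected ones.

CDK9 and cyclin T1 should be enriched and then competed away. The three BRD proteins may well do the same. Attributing them to CDK9 would shorten the target catalogue by three, and would ignore the absence of BRD4's CDK9-recruiting motif from BRD2 and BRD3.

Joint enrichment of this family occurs on VI16743 and on chemically unrelated kinase inhibitors, probably because they occupy bromodomain pockets. Pig heart on tips is an extrapolation, to be checked against the control tips. If all three are enriched, the correct entry is "putative direct binder", despite the accompanying kinase and even without an evident acetyl-lysine mimic. Two further titrations should resolve it: a BET bromodomain inhibitor should remove direct binders, whereas a selective CDK9 inhibitor should remove the kinase and leave them bound.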